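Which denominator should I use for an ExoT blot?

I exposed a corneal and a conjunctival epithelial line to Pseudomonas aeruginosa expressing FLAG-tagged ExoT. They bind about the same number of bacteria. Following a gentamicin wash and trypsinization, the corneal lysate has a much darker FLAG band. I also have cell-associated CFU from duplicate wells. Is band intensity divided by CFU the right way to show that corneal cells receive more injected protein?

No, because CFU pool surface and internalized bacteria. Even with Pseudomonas, uptake can differ severalfold at equal binding, and trypsin spares effector held or secreted by bacteria inside cells.

On matched slides, antibody-label external bacteria, then fix, permeabilize, and label all bacteria in another color. Those with only the second color are internal. Count both populations in about 150 cells per condition across independent infections. If the between-line band ratio follows the internal ratio, report more cell-associated ExoT accompanying more internalization. If uptake is similar or negligible, your injection interpretation remains reasonable.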